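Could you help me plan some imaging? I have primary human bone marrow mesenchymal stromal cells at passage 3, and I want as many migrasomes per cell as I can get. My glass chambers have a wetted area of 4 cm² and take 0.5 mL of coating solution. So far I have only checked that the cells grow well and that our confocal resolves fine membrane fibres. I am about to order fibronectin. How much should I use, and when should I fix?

Most people would begin by titrating fibronectin, reasoning that migrasomes form behind crawling cells. But your cells also make them without travelling, whenever a retracting edge leaves fibres attached to the glass. The best surface for migration therefore need not be the most productive, and a fibronectin titration cannot show you that.

Make poly-L-lysine your first choice. Expect more migrasomes per cell than on fibronectin, collagen IV or laminins, probably because fibres are held more firmly. Whether more form or fewer are lost is unsettled.

1. Coat at 5 µg/cm². Multiply 5 by the area and divide by the volume, which for you gives 5 × 4 / 0.5 = 40 µg/mL. Prepare fibronectin chambers at the same density as a reference.
2. Seed cells at passages 3–5 in low-glucose DMEM with 10% fetal calf serum. Leave enough room that neighbouring fibre networks do not touch.
3. Fix with paraformaldehyde after about 24 hours. Waiting several days can lower the count as migrasomes detach.
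4. Stain with fluorescent wheat germ agglutinin. It is a general membrane label, so check a subset for TSPAN4.
5. Capture each cell's entire border and search the fibres, junctions and tips. Count both small triangular and large rounded migrasomes, keeping a separate tally of detached ones.
6. Score the fractions of cells with fibres and with migrasomes in over 150 cells per replicate, and migrasomes per cell in over 50.
7. Run three independent experiments and keep the coating whose median count is consistently higher.

Do keep the reference chambers, because the evidence for this ranking is narrow and you need to learn the size of the gain in your own cultures. Should you later need migration trails or a physiological matrix, move to fibronectin or laminin-411.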